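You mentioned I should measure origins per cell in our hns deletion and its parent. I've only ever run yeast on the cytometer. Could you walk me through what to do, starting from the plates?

Use a replication runout: rifampicin blocks initiation and cephalexin blocks division while existing forks finish, so final chromosome number equals the original origin number.

Streak both strains fresh and start overnights from three typical colonies each, avoiding unusually large hns colonies, which may carry suppressors. Use M9 with glucose and casamino acids at 37 °C. Dilute 1:1,000 and record doubling times, since slower growth alone can lower origin counts.

At an OD600 of 0.15, fix an untreated sample, then add rifampicin to 150 µg/mL and cephalexin to 10 µg/mL. Shake for four hours. To fix, wash 1 mL in cold TE, resuspend in 100 µL, add 1 mL of cold 77% ethanol and refrigerate overnight. Wash, treat with 100 µg/mL RNase A for 30 minutes at 37 °C, and stain with 1 µM SYTOX Green.

Bacteria are much smaller and dimmer than yeast, so filter your buffers, use log scatter, raise the gain and trigger on green fluorescence. Collect 30,000 cells at low flow, displaying DNA linearly.

Number the peaks using a runout of the parent grown in M9 acetate, which gives mostly one and two chromosomes, then calculate the mean weighted by cell counts. Expect mainly two, four or eight, with odd numbers suggesting asynchronous initiation. If peaks smear, try 300 µg/mL rifampicin and six hours.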